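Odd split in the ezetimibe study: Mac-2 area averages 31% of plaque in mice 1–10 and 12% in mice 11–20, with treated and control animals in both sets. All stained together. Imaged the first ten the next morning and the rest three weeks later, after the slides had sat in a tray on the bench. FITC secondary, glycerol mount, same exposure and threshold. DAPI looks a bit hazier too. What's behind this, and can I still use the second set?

The second set has most likely faded. FITC bleaches readily in room light, and in plain glycerol at room temperature antibodies can dissociate and DAPI can diffuse, which fits the haze. A fixed threshold then turns dimmer staining into smaller area.

To check, re-image a few of the first ten slides at the original settings. If they sat in the same tray, a fall towards 12% confirms an artefact. If they were kept cold and dark and still look bright, that rules out a weaker lamp. Look for dried mountant too, since remounting can reduce haze, though it won't restore bleached FITC.

Don't pool the current numbers or lower the threshold until they match. Comparing treated with control within the second set is only supporting evidence, because fading may be uneven.

The best rescue is to stain spare sections from all twenty mice together. If you have none, soak the coverslips off in PBS and repeat the primary, secondary and DAPI on both sets, checking that the gap disappears. Plaque size should still be usable wherever outlines are clear.

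Next time, use Alexa Fluor 488 or 647 with an antifade such as ProLong Gold, cure overnight and store dark at 4°C. Image within a few days in random order.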